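Can a method win a contest by doing less? Brain scans are smoothed by averaging neighbouring points, and smoothing that stops at anatomical boundaries averages fewer points than ordinary smoothing of the same width. If the accuracy score penalises blurring, it can win for that reason alone. Identical settings can deliver different amounts, and a score sensitive to amount then misreports quality.

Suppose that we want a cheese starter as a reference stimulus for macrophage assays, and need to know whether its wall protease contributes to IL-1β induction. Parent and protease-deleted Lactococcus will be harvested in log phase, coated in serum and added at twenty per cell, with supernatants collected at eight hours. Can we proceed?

Twenty per cell is a setting, like the smoothing width, while the number ingested corresponds to the points actually averaged. Should macrophages swallow more mutant, the surplus may conceal weaker induction per bacterium, and the protease would seem irrelevant. Unlike the averaging, however, ingestion may have no bearing on the score, because external bacteria can also trigger IL-1β.

The plan must therefore establish both whether equal inocula give equal intracellular doses and whether that matters. Count internal bacteria after 30 minutes of uptake and an hour of antibiotic, and measure IL-1β in parallel wells. Include uncoated bacteria of each strain, since serum coating can boost uptake unequally and can itself lower release. Before explaining any result by uptake, titrate the inocula and compare the strains at matched intracellular loads.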